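A quick look at a gasdermin D blot would have me count everything near 30 kDa as the fragment that punctures dying cells. Yet macrophage-like cells infected with mycobacteria can make two fragments there, only one matching the pore-forming form. Different antibodies recognise both, so their agreement settles nothing. What I take from this is that sorting by one property pools everything that shares it, inflating whatever I came looking for.

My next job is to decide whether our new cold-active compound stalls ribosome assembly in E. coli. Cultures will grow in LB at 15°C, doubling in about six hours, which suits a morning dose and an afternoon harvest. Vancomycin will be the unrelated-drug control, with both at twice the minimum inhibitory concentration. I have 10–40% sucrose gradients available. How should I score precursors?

If I integrate the 40S region, I am trusting one coordinate again. That region is my 30 kDa band, unfinished large subunits are the fragment I want, and damage products could be its neighbour. I might credit our compound with a false defect, or dismiss a real one because the control looks the same. The blot can be resolved beside a known activated sample, but I can't count on sharper gradients to separate these particles.

I must allow for vancomycin itself giving a 40S peak after one cold doubling, though it doesn't target ribosomes. Lysis is the suggested, unproven cause. I'll add [14C]-uridine with the drugs and sample at 4, 55 and 360 minutes, including vehicle and chloramphenicol throughout. If turbidity falls or vancomycin develops a peak, I'll use earlier samples. To score as precursor, a particle must appear early, contain unprocessed 23S rRNA and assembly factors, and pass its label into mature particles after washout. For that I'll chase for three hours with 1000-fold unlabelled uridine, alongside vehicle.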